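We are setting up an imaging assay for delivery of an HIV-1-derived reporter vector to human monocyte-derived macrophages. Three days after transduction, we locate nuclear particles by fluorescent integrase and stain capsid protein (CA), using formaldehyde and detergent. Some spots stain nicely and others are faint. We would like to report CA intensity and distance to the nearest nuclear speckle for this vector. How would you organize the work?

Use separate coverslips for those two readouts. Macrophages can show some nuclear CA while more remains hidden under CPSF6, so your present stain may read low. PF74 displaces CPSF6, but it can also drive complexes from speckles, open capsids and expose their DNA. Measure distances, integrity and DNA exposure without it.

For intensity, establish what macrophages need. Either PF74 or methanol is enough in HeLa-derived cells, whereas SupT1 and primary CD4+ T cells need both, so recipes cannot simply be borrowed.

Give live cells 15 µM PF74 or DMSO for 1 hour at 37°C. Fix for 15 minutes in 4% formaldehyde, wash, and put half of each group in ice-cold methanol for 10 minutes. Rinse in PBS, block and stain. Verify that integrase fluorescence survives, CPSF6 leaves the spots, and extranuclear CA stays steady. Compare nuclear spot counts with DMSO, since labs differ on whether PF74 removes spots. Adopt the briefest effective exposure.

Finally, segment on integrase in three dimensions and express mean CA intensity relative to glass-bound particles in the matching DMSO stain.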